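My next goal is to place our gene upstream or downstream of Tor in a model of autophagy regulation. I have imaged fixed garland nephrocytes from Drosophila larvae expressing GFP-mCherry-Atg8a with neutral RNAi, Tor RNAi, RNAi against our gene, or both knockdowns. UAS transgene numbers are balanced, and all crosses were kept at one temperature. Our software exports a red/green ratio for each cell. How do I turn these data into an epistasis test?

Replace the ratio first, because your pathway order will depend on the readout. These nephrocytes probably degrade the reporter too rapidly to display large autophagosomes, and the remaining mCherry is erratic. Use loss of whole-cell GFP as the sign of increased autophagy.

1. Trace cells at a consistent depth in identically acquired, unsaturated images, and measure mean green intensity above background.
2. Obtain one average per larva and divide it by the mean of the neutral larvae.
3. Add an Atg5 RNAi group with matched controls. Support for this index is limited and other groups' results conflict, so require Tor RNAi to darken cells and Atg5 RNAi to brighten them.
4. Compare the double knockdown with each single knockdown, using larvae as replicates. If depleting your gene prevents the dimming caused by Tor RNAi, it may promote autophagy downstream of Tor or in parallel.

Tor also controls growth and translation, so run a plain GFP control and confirm the key genotypes by electron microscopy. Partial knockdowns alone cannot establish a strict order.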